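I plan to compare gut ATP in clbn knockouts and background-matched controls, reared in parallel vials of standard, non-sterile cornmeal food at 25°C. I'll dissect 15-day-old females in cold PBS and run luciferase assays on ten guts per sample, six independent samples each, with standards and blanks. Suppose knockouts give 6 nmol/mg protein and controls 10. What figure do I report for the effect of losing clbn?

Let's put 6 over 10 on the board and ask what else separates these samples. Background, age, sex and food are matched, but the flies could carry different bacterial loads. Could bacterial ATP make the gap? If we allow roughly 5 µg of protein per gut, controls hold about 50 pmol of ATP, and we need to explain about 20 pmol. Even a million fully lysed bacteria would supply only a few picomoles, which falls well short.

Microbes could also alter the fly's own metabolism. However, chance differences between vials would have to track genotype consistently and shift ATP by 40%, which is unlikely with parallel rearing on the same food. If losing clbn itself changes the flora, that is one route by which the gene acts, and it belongs in the total effect. We would need germ-free flies only to claim that the effect is independent of microbes.

Next, do the assay errors cancel? Buffer standards won't capture ATP lost during dissection or light quenched by lysate. But we are handling the same tissue in the same way, so these errors should scale both values similarly. To create this gap, knockouts would have to lose an extra 40% of their signal, and nothing here suggests that.

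We therefore report 40% lower gut ATP per milligram of protein in clbn knockouts, or 6 versus 10 nmol/mg, in conventionally reared 15-day-old females at 25°C. The difference is 4 nmol/mg, with its confidence interval calculated from the six samples per genotype.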